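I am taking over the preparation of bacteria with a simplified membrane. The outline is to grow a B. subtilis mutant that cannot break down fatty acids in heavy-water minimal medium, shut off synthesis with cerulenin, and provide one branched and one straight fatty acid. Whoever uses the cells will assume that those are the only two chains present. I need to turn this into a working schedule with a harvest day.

My instinct is to count dilutions: twenty times twenty is 400, so two transfers ought to do. That only describes how inherited material gets shared out, though. It says nothing about whether the cells have settled on their new diet. The replacement works in this system, but the reported requirement for clearing and adapting is five to eight 1:20 transfers.

Why so many? Perhaps a little synthesis continues at first. Perhaps the chains vanish on schedule and growth just takes longer to become reliable. Neither has been shown, and I can choose a harvest point without knowing.

I'll set a limit for the native chains I'm not feeding, then measure them by GC/MS in the starter and at each transfer. I'll also time every return to an OD600 of 0.8–1.0. A companion culture with drug but no fatty acids must fail to grow, or I retitrate fresh cerulenin and start over.

The calendar gets room for eight transfers after heavy-water adaptation, and harvest day is whenever the chains are under my limit and the timings have stopped changing.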